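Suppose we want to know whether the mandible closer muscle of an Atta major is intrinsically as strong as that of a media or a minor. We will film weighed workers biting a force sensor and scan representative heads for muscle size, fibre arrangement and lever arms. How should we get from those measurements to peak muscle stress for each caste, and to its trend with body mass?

Begin with how a reading is produced. Muscle stress σ acts over a physiological cross-section A and reaches the sensor through a geometric factor G, which covers fibre direction and mandible leverage at opening angle θ. After standardising for sensor misalignment, sensor leverage and bite position,

F = σ·A·G(θ).

It is tempting to call F/(A·G) the peak stress. But opening the mandible changes fibre length L, and stress depends on length. Model this as

σ = σmax·f, with f = exp[−β(1−L(θ)/Lopt)²],

where Lopt is the optimal length and β sets the curve's shape. It follows that

σmax = F/(A·G·f).

Taking logs and regressing on log mass gives

peak stress exponent = uncorrected stress exponent − slope of log f.

In at least one leaf-cutter species, heavier workers bite sensors at narrower angles on average, so that last slope cannot be assumed to vanish. A model that gives majors a smaller f raises the exponent, and one that gives them a larger f lowers it.

The answer thus rests on f, which is itself fitted. A high reading could mean either a stronger muscle or a bite nearer the optimum. The working Atta values, σmax = 1.16 MPa and β = 5.34, come from the largest workers of one species. Fixing both for every caste would assume the equality we want to test, and could turn a stress difference into an apparent shift of the optimum.

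We therefore obtain L(θ), A and G from the scans and group at least eight workers within about 25% of each scanned ant's mass. We fit a shared optimum angle, separate optima, and a shared optimum with σmax or β depending on size. For each, we compute the exponent and the error on held-out bites.

If the exponents coincide, or one model clearly predicts better and peaks among the observed angles, we take the simplest best predictor. If not, we report caste stresses and their exponent as ranges across the models.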